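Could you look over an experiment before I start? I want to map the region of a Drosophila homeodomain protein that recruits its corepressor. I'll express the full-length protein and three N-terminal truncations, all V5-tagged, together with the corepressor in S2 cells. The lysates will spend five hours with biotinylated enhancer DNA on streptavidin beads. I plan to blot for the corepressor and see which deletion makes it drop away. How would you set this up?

Most people would keep everything cold, add a protease inhibitor tablet, and check that the inputs look even. That can miss a truncation being degraded during the five hours, which would put your boundary in the wrong place. Such a loss appears to occur with truncated Oct4 in human Expi293F lysate, where MG-132 appears to prevent it. Whether it happens in S2 lysate is not established, but the inhibitor costs so little that I would use it from the first run.

Add it to 20 µg/mL, from a 10 mg/mL DMSO stock, together with the tablet. Treat all four lysates and a corepressor-only control before they meet the beads, and bring the dilution and binding buffers to that concentration.

Probe for V5 as well as the corepressor. Express bound corepressor as a fraction of its own input, then subtract the control's fraction. If a truncation's V5 band is weak, blot its whole reaction, beads included, before and after binding, and try a shorter incubation if it declines. Draw your boundary from constructs with comparable V5 recovery, assayed below saturation.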